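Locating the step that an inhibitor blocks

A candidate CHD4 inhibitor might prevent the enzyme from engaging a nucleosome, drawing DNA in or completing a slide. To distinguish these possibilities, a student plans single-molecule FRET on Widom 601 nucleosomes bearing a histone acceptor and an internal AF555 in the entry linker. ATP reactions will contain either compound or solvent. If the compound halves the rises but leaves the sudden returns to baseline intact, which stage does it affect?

Even a complete block of hydrolysis could look like this. On such nucleosomes, CHD4 binding alone yields about half the rise and similarly frequent resets, so neither demonstrates residual motor activity. The entry dye itself also reduces sliding. Because findings differ among laboratories, compare your substrate with unlabelled nucleosomes in a native-gel sliding assay, stained identically. Then collect enzyme-only and non-hydrolysable AMP-PNP traces, each with and without compound. Assign the inhibitor to a hydrolysis-dependent stage only if it shrinks the margin by which the ATP rise exceeds those matched controls.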